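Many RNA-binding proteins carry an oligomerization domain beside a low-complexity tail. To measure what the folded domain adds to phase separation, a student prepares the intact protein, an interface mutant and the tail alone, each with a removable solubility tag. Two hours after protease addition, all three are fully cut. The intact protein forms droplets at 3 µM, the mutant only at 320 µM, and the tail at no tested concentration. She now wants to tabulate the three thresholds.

The table must wait until tomorrow. Fully cleaved, weakly associating proteins may spend 10–12 hours as clear solutions before condensing, so scoring now can exaggerate the folded domain's contribution. Even an entry of "greater than the highest concentration tested" is unjustified. She should incubate all three series at constant temperature for at least 12 hours, sealed from protease addition to prevent evaporation, and score them at the same elapsed time. Twelve hours does not guarantee equilibrium. If a 24-hour check reveals newly positive wells, she should extend the incubation for every construct.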